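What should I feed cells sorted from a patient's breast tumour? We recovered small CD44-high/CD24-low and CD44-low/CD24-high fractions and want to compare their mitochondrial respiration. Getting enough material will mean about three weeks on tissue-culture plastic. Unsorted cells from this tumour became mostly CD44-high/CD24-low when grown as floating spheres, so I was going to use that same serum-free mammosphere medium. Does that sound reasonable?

Best answer: Enrichment like yours can arise through selective survival. Non-stem cells die in suspension, so the stem-like percentage climbs even if the medium does nothing to hold cells in that state.

Attachment changes the outcome. Transformed mammary stem-like cells fed mammosphere medium on plastic can give rise to epithelial CD44-low/CD24-high cells inside two weeks, while their sorted non-stem counterparts perish. You could finish with one mixed culture and nothing to compare it with.

I would try adherent growth in 1:1 DMEM:F12 plus foetal calf serum (10%), EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL), which can maintain both states for approximately a month. Support for this is narrow, reports conflict, and primary cells may behave differently.

Run a small pilot first. Plate both fractions, sorted above 99.5% purity, in this medium and in any serum-free candidate. After 14 days, compare survival, CD44/CD24 profiles and cell shape. Scale up only a condition that maintains both, then repeat the staining every week and on the day you measure respiration.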